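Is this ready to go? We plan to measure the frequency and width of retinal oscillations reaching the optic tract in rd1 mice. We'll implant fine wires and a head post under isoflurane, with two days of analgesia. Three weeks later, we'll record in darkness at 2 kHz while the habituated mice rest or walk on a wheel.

Your plan involves a drug that acts on neural circuits, and a result meant to represent their normal behaviour. Experimental aids can distort such results, as when antibody used to label an endothelial cell's secretions traps them on their way out.

Anaesthetics can certainly matter for this rhythm. Urethane gives a narrow rd1 peak at 7–8 Hz, compared with a broad one at 10–15 Hz under ketamine/xylazine, and isoflurane is suspect because it strengthens inhibition. But that problem requires the drug to be acting during the recording. Your mice will be awake, and will have cleared the isoflurane weeks earlier.

So go ahead with your usual surgical anaesthetic. Divide the recordings into five-second epochs, reject movement artefacts, average the spectra, and fit the peak above its background to obtain each animal's centre and width.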